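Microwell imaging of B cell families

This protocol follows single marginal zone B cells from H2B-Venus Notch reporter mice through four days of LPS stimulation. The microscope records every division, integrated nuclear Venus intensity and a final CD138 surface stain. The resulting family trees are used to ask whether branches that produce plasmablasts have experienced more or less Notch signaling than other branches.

The branches being compared differ in differentiation state. Even with exact division counts, expect CD138-high cells to be reporter-low more often, so doubling intensity for each mitosis cannot reliably reconstruct signaling.

1. Classify founders in the first frame, cutting at the histogram valley. Nearly half or so will be dim, and such cells appear predisposed to differentiate despite high Hes1.
2. Assay Hes1 or Dtx1 in parallel sorted fractions, because dimness alone cannot establish absent signaling. Neither gene is exclusively controlled by Notch.
3. Compare reporter-low frequencies across CD138 levels within one generation and founder class. This separates differentiation from division count and starting brightness.
4. Predict each descendant's signal as F0/2^n, using its own founder's background-subtracted intensity F0 and division count n. Deficits suggest additional loss, while surpluses suggest synthesis.
5. Exclude generations predicted to fade into background, and check bleaching against rarely imaged wells, since both can distort apparent loss.
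6. Report effect sizes without assigning a mechanism. Existing support is correlative and covers just one reporter line.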